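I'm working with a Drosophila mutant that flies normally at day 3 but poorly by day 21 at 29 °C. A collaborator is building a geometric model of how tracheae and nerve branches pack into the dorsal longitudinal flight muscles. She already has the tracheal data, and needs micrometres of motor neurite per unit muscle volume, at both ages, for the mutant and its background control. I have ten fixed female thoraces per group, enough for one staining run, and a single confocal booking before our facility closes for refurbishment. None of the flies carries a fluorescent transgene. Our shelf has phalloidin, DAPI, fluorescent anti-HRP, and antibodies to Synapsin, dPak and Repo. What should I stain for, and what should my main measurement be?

Your collaborator needs a length divided by a volume, so one stain must show continuous nerve branches and another must show the muscle they occupy. Anti-HRP outlines neuronal membranes, including the thin stretches between boutons, and phalloidin fills the fibres. The innervation of these muscles is motor, so a general neuronal label is specific enough.

The declining flight makes Synapsin and dPak tempting, but they mark synaptic sites, and you cannot trace length reliably through separated dots. A branch that has lost its synapses still takes up room, so it belongs in a packing model. Repo and DAPI show nuclei, which supply neither quantity.

Can the microscope follow the branches? The finest may be a few tenths of a micrometre wide, near the optical limit, but they should mostly lie micrometres apart. Blurring will therefore inflate their thickness while leaving their centre lines traceable. Measuring length also makes you less sensitive to changes in staining brightness with age. Tracheae can autofluoresce, but should be distinguishable from bright anti-HRP, especially away from blue excitation.

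Depth is a more serious concern. A fibre is on the order of a hundred micrometres thick, and both antibody access and light fall off through dense muscle. Bisecting the thoraces and imaging the first thirty micrometres or so of an intact fibre should keep you within usable signal, though the result will describe that sampled zone.

Time looks manageable. A stack a hundred micrometres square, with sixty optical sections, takes a few minutes. Two stacks from each of forty flies come to roughly four hours plus handling, whereas whole muscles would overwhelm one booking.

I would stain all four groups together with anti-HRP and phalloidin, image matched positions in the same identified fibre, and measure traced three-dimensional neurite length per phalloidin-defined fibre volume, with one value per fly. I am fairly confident this will give her what she needs. Check on the first specimen that fine branches stay visible at the bottom of the stack, and set your depth accordingly. Also record fibre cross-sectional area, because muscle shrinkage could raise the density without any nerve growth.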